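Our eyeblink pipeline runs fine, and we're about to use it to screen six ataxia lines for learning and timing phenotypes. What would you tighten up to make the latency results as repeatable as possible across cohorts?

I'd first keep weak learning from mimicking mistiming. Small random eyelid movements pass the usual criterion of 10% of full closure and form more of a poor learner's detections, which can distort both onset and peak time. Plot amplitude against latency, and include each trial's amplitude in your main timing model, provided the genotypes overlap in amplitude.

Small, slow responses also cross a fixed threshold late. Fit the initial rise, extrapolate back to baseline, and confirm that scaled-down control traces with realistic noise give the same onset. This won't remove random movements.

Then fix these before the first cohort:

- Measure actual cue onset, puff arrival at the eye and recording lag in every box, and repeat for each cohort.
- Freeze the scoring rules, including baseline rejection, the startle window and the response criterion.
- Include 10 to 20% cue-only trials, so that peak time is uncontaminated by the reflex.
- Run wild-type littermates in every cohort, blind to genotype and balanced for sex, box and time of day. Match ages closely, since many ataxias progress.
- Standardize habituation and record locomotion, which affects conditioning. A motorized treadmill helps if all lines can manage the same speed.

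Include cohort and training day in the model, with random effects for mouse and session within mouse. Adjustment can hide real effects, so also show unadjusted per-animal medians, requiring perhaps twenty responses per estimate. Recheck differences in latency or its variability with a stricter threshold chosen blind to genotype.

Before committing all six lines, run two independent wild-type cohorts. They give you a rough idea of batch variation and the variance you need to choose group sizes.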